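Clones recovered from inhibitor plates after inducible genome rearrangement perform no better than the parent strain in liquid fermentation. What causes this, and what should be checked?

Usually the plates selected escapes, or a survival trait that does not improve fermentation. Check these in order:

1. Test for temporary adaptation by passaging without inhibitor and spotting dilutions beside the parent. Discard clones that match it.
2. If plate tolerance persists, compare pH, medium, aeration and dose. Run triplicate liquid dose series with equal inocula, measuring lag, sugar consumption and product, since endpoints can hide an advantage.
3. Confirm rearrangement by junction PCR or sequencing. In yeast SCRaMbLE, cells escaping Cre survive better and may predominate, even with blank uninduced controls.
4. If subclones differ, suspect continued rearrangement or mixed colonies. Remove the recombinase plasmid and purify again.
5. Ferment without inhibitor to reveal fitness costs, and backcross impaired clones.

If none hold up, repeat the selection through three to five transfers in the actual fermentation medium, at a dose that roughly halves parental growth. If many were unrearranged, also select for a marker that Cre switches on.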